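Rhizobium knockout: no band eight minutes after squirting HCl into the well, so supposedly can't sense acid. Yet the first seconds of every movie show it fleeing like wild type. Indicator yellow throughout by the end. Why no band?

Most likely the squirt acidified the whole well, as the uniform yellow suggests. By eight minutes you're scoring behaviour in acidified medium, with little gradient left. The early fleeing is the better test, and suggests your knockout still senses acid.

Check the late frames and compare with wild type:

1. If cells are still swimming and neither strain has a band, the gradient probably just flattened. Score the first 10 to 30 seconds instead.
2. If cells have slowed or stopped, the acid disabled them. Measure the final pH, since yellow only sets an upper limit, and try tenfold less HCl. If only the knockout stops, suspect reduced acid tolerance.
3. If wild type keeps a band and the knockout swims well without one, the gene may matter for adaptation or prolonged acid exposure. Test that in a stable gradient before assigning a role.

Also squirt in plain medium, because flow alone can look like fleeing. If only acid clears the cells, and a motile nonchemotactic mutant stays evenly spread, the response is real.

Next time, use a microinjection needle releasing 25 to 100 mM HCl at about 0.4 picolitres per minute, leaving bulk pH unchanged. Or use a small agarose plug buffered at about pH 5.5 with 10 to 50 mM MES, with cells in roughly 1 mM buffer at pH 7. Film from the start and compare how quickly each strain clears the area beside it. If that gradient also fades too quickly, switch to a flow-gradient chamber. If escape stays normal, try combined knockouts, since receptors can cover for each other.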